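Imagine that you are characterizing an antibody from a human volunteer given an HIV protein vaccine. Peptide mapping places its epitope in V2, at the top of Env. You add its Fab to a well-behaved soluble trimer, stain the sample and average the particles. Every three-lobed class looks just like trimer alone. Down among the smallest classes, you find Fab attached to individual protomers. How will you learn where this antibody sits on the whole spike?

You might decide that the Fab breaks trimers and that you need a tighter one. But opening differs from falling apart. In occluded-open Env, the protomers rotate outward and stay together, with V1V2 still over V3. That uncovers V2 surfaces that a tight trimer hides.

Begin with neutralization. Look for strong tier 1 and weak tier 2 activity, dependence on strand C and, above all, better potency without N156, sometimes by about a hundredfold. Next, reconstruct those small classes and place the result on closed and occluded-open models. Clashes confined to the closed model argue for a more open antigen.

Now comes the decisive change. Make an N156Q trimer, leaving N160 and the other stabilization alone. The N156 glycan steadies the apex, and removing it can bring intact complexes into plain view.

Before you purify with PGT145, test that it binds, because some N156 mutants bind it badly and produce more non-native particles. If binding is poor, consider 2G12, provided your Env binds that. Follow either column with size exclusion, and confirm intact trimers by EM before adding any Fab.

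Start with 10 µg of trimer and 36 µg of Fab in 100 µL, overnight at 22°C. Dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Compare your map with both models, and check that the protomer reconstruction fits with the same epitope and angle.

Also image the parent with Fab to test the glycan's role, and the mutant alone to look for spontaneous opening. A bound structure cannot tell you whether opening was captured or induced.

All this rests on a few macaque Fabs at low resolution, and strain may matter too. If it fails, change Env background and repeat the quality checks. Don't expect it to help canonical apex broadly neutralizing antibodies, which prefer closed trimers and usually need N156.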